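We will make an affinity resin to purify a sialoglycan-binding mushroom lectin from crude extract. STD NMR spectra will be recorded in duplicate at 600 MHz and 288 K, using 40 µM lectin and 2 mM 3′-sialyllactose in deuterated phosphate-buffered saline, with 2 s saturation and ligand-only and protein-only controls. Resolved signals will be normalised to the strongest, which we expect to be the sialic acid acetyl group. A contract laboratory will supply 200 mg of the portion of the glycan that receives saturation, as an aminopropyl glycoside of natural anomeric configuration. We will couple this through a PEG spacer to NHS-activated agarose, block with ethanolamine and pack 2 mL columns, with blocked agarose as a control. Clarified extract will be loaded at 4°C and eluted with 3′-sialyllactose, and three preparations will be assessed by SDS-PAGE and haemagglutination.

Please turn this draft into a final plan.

Most of this draft can stand. A fiftyfold ligand excess is suitable for STD, and your controls cover direct irradiation and protein background. The PEG spacer should relieve crowding at the bead. The sialylated resin will be charged in a way that blocked agarose is not, but ion exchange should be modest at physiological salt, and the gels should reveal contaminants that survive specific elution.

My concern is the step from spectrum to synthesis order. You will observe binding of the intact trisaccharide, yet the column may carry a fragment that has never been shown to bind. STD reports which non-exchanging protons lie near the protein, which is different from which residues supply the binding energy. Galactose could make essential hydrogen bonds through hydroxyls that are invisible in D2O, and many lactose ring signals will be excluded because they overlap. With 2 s saturation, relaxation differences also distort the ranking, and scaling to a dominant acetyl signal can make real contacts look negligible.

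The map could therefore point to sialic acid alone even if the lectin needs the α2,3-linked galactose. Some lectins do bind a simple α-sialoside well enough, especially on a dense resin, and I cannot tell whether yours will. If it does not, activity would run through both test and control columns after you had paid for 200 mg. Keeping the natural anomer would not replace the missing contacts.

For the final plan, I would replace the ordering sentence with: "A contract laboratory will supply 200 mg of intact 3′-sialyllactose as its β-aminopropyl glycoside, with the linker at the glucose anomeric position." The STD spectra then serve to confirm binding of the glycan you will actually immobilise. Coupling, blocking, loading, elution and assessment of the three preparations can proceed as drafted.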